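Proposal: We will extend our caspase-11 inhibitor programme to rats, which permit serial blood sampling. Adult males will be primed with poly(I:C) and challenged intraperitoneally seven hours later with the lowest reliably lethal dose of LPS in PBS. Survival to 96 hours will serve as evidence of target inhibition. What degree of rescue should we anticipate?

Review: A barely sufficient insult is being used to identify a drug's target. Near a threshold, several contributors may each be indispensable, so removing any one can give a striking rescue.

In primed mice, moderate LPS doses can kill through a joint requirement for TLR4 and caspase-11. I suspect the same in rats. If so, you might see excellent survival and attribute it to the caspase when the compound merely blocks TLR4.

Priming cannot be assumed to bypass that receptor, so the challenge must be lethal to primed animals that lack it. Limited mouse evidence puts this near 25 mg/kg, where only about a quarter of caspase-11 knockouts live. Neither number can be transferred to rats, though I would budget for partial rescue. Please titrate in primed TLR4-deficient rats, observe beyond 48 hours, and adopt the lowest dose that reliably produces humane endpoints. Confirm that caspase-11 deficiency still helps at that dose, then test the compound without TLR4. If those lines are unavailable, base the target claim on binding and enzyme assays.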